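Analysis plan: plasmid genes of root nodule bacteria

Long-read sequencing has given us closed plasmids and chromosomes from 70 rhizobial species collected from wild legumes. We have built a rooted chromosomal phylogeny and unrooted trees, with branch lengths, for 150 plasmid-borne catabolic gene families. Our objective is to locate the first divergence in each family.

Default parsimony reconciliation prices transfers too cheaply for rooting, even for mobile genes. We will raise loss/duplication/transfer costs from 1/2/3 to 1/2/5. Because tree error still misleads it and heavy transfer forces roots toward the tips, we will start with minimal ancestor deviation, minimizing the root mean square of 2d(a,i)/d(i,j) − 1 over leaf pairs (a is their ancestor and d is path length). After reconciling those trees, we will substitute parsimony roots only where transfers per leaf are at most roughly 0.05, or 0.1 for nearly error-free trees.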